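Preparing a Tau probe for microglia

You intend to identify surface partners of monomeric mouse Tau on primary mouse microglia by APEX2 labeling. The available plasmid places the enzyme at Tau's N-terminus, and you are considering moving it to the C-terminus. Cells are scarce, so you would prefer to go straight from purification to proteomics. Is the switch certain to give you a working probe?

No. It is the right construct to start with, but it needs a binding test on your microglia.

APEX2 at the N-terminus can abolish Tau's cell binding, although that end is remote in sequence from the heparin-binding repeats. A screen can then come up empty on cells that bind Tau perfectly well. This is known for monomeric human Tau on SH-SY5Y neuroblastoma cells, where the C-terminal fusion binds efficiently and dose-dependently. The cause is unsettled, and with mouse Tau and microglia it is a risk to check. Even a fusion that binds may not keep Tau's full affinity or every partner.

Set aside a few wells and work through these steps.

1. Prepare the C-terminal fusion, untagged mouse Tau and free APEX2. Save some of each as an input sample.
2. Add each protein to its own well at the same concentration, near 200 nM. Keep an equivalent well untreated.
3. Incubate for 30 minutes at 4 °C, which limits internalization.
4. Wash the cells cold and lyse them.
5. Run the lysates next to the inputs, and blot for Tau and APEX2. Judge each retained band against its own input and the untreated lane.

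If the fusion is retained much more weakly than untagged Tau, check the preparation for degradation. If it is intact, reposition the tag or use a smaller one, and repeat the test.

If neither Tau protein is retained, run the same assay on a known binder, such as SH-SY5Y cells, including human Tau as a positive control. Until that works, you cannot say that the microglia lack binding sites.

If the fusion is retained like untagged Tau and more strongly than free APEX2, commit the remaining cells to proteomics, with a free APEX2 control alongside.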